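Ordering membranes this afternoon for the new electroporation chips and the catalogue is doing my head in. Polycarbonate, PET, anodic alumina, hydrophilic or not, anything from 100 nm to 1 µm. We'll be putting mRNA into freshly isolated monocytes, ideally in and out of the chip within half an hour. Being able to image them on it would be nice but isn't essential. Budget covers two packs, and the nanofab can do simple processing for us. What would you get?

I'd buy hydrophilic track-etched polycarbonate, one pack at 200 nm and one at 100 nm. Both pass mRNA and keep poration localised. Start with 200 nm for easier transport, and use 100 nm if viability suffers. Look for a thickness of 10 to 25 µm and check the pore density, as it affects the voltage you'll need.

The usual hydrophilic version is PVP-treated, which wets easily and should help you get sticky monocytes off again. However, freshly spun cells may seal poorly on PVP or bare polycarbonate, limiting delivery. Have the nanofab cut and mount the membranes, first coating some 200 nm ones with about 12 nm of alumina by atomic layer deposition at 90 °C. Monocytes may not need it, so compare expression and recovery on both.

Spin the cells on in a swinging bucket at about 200 g for 3 to 5 minutes. Pulse promptly, then recover with cold PBS containing 2 mM EDTA. If delivery is poor on both surfaces, the nanofab may be able to turn the same stock into nanostraws by alumina deposition and etching.

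If imaging becomes important, make the second pack transparent 400 nm PET, which is clearer but often has fewer pores. Stained cells are still visible on polycarbonate from the cell side. I'd pass on anodic alumina, which is brittle, and on pores near 1 µm, which give leakier, less gentle poration.

Ask the supplier about endotoxin, and use modified mRNA, such as N1-methylpseudouridine, because monocytes react strongly to both contamination and unmodified RNA.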